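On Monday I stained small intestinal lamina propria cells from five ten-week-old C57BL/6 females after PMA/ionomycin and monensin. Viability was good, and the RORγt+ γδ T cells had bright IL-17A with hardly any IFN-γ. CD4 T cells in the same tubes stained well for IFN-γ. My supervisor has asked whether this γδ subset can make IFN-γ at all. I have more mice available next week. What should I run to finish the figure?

Repeat with IL-23 priming, because PMA/ionomycin alone leaves these cells' IFN-γ capacity hidden. Use 40 ng/mL mouse IL-23 for 3 hours at 37°C, withholding monensin. Then add 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop for 3.5 hours. Plot IFN-γ against IL-17A and total both IFN-γ+ quadrants, minus monensin-only background.

IL-12, the familiar choice, finds fewer producers, mostly because it elicits fewer cells making both cytokines. That difference has only limited support so far, so check it by priming a matched well with 20 ng/mL IL-12.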